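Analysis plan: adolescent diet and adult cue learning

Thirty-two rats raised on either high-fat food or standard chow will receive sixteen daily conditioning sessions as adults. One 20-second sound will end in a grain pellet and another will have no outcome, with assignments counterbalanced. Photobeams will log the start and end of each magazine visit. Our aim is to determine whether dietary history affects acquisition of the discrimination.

The conventional first choice would be to compare magazine time between sounds. That would understate learning in rats that respond with faster or more frequent visits, and the most revealing measure may change during training. We will therefore analyze and report time, entries and latency, supplemented by an individually weighted composite.

Each trial will supply percentage time, entry count and 20 seconds minus entry latency. Trials without activity will score zero. Rats inside at onset will be assigned a latency of zero.

Within each rat, we will z-score each variable over all sounds and sessions combined, preserving cue differences and acquisition. One principal component analysis will be fitted per rat, blind to cue. The composite will be the sum of the z-scores weighted by their first component loadings, oriented toward approach.

Means per rat, cue and session will enter a mixed ANOVA testing diet × cue and diet × cue × session. Overall responding will be compared on raw values, since standardization removes level differences.

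Because false-positive rates are untested and weights differ among rats, conclusions will be checked against individual loadings and raw curves.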